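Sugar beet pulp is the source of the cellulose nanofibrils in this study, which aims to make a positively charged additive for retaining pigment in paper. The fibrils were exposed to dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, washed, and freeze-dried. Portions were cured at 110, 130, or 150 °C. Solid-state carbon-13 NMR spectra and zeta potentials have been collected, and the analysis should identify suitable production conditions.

These signals arise from cellulose plus whatever silane survived the wash. At pH 4 that may be almost none, probably because condensation is too slow. Ranking curing temperatures could then amount to ranking noise.

We will first screen for alkyl resonances at 12–33 ppm and charge reversal relative to untreated fibrils. If both are missing, reaction pH will be changed before any oven setting.

The replacement batch will use 33 g of 3 wt% suspension, blended for 30 minutes with 133 mL methanol. It will receive 83 mL of 42 wt% methanolic silane previously stirred in 333 mL water for two hours at pH 8. The essential step is a further 24 hours at pH 8 and room temperature. We will then wash with water, freeze-dry, and cure portions for two hours at each temperature.

We will select the mildest cure that preserves both signals after ethanol washing, and use electron microscopy to assess the expected aggregates. Transfer between fibril sources is unproven, so these checks must pass before papermaking begins.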